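Sampling the medium around brain organoids is intended to show whether they convert the thyroid hormone T4 into T3. Young organoids can possess the enzyme yet release no detectable product, possibly because they retain or destroy it. Disrupted tissue reveals the activity.

Likewise, immunologists use the cytokine TNFα to ask whether a T cell receptor recognises healthy cells. It can stay near background while a marker of granule release shows clear recognition, probably because making cytokine takes stronger stimulation. Both assays depend on a second event that need not follow the first.

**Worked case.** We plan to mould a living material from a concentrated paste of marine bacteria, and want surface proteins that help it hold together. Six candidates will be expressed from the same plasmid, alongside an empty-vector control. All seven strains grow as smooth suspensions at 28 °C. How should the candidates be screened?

The customary screens also wait on second events, and will undercount wherever these fail. As T3 must leave the tissue, cells must gather into sinking clumps to register by settling, or attach to a surface to register with crystal violet. A useful binder could be discarded.

Proteins negative in both screens can nevertheless slow the separation of packed cells, although how often is unknown. Therefore pellet 5 mL of each strain at OD600 0.5, for five minutes at 3,200 × g. Unlike the organoid, this sample must stay intact, since resuspension erases the signal. Roll it in its supernatant at 33 rpm and follow OD600 at the top for two hours. After three independent experiments, shortlist strains with smaller areas under the curve than the control.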